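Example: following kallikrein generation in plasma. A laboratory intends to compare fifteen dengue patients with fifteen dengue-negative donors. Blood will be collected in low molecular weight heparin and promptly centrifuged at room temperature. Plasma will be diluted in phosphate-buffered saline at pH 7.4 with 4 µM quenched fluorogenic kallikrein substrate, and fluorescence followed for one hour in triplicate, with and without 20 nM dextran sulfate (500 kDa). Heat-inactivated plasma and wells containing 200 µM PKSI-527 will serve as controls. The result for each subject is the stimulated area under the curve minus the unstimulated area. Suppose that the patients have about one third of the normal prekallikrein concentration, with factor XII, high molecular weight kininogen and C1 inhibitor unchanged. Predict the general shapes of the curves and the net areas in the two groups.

Let's follow prekallikrein from the tube. Room-temperature handling avoids cold activation, and low molecular weight heparin should cause little activation or inhibition after dilution. Dextran sulfate then triggers reciprocal activation with factor XII. With one third of the precursor, we get less kallikrein and slower feedback.

Where does that kallikrein go? C1 inhibitor silences some, while alpha-2-macroglobulin traps some in a form that still cleaves small peptides. That prolongs the signal in both groups, but should not reverse their order.

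Next, cleaved substrate accumulates, and we have only 4 µM. If donors exhaust it early, patients can catch up. As a rough illustration, cleavage time constants of 10 and 30 minutes give patients about 70% of the donor area despite a threefold rate difference. How much compression occurs depends on plasma dilution and substrate kinetics.

We therefore expect low, nearly flat unstimulated, heated and PKSI-527 curves. Stimulated donor curves should lag briefly, climb steeply and level off. Patient curves should rise later and more slowly, giving a smaller positive net area, though not necessarily one third of normal. We should also compare maximum slopes and check the plateau against fully cleaved substrate, since a shared ceiling would understate the deficit.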